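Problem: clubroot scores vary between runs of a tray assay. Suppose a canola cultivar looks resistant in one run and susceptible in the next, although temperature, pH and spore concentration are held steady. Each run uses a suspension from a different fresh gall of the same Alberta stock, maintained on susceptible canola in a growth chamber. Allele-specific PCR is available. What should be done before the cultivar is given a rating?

A hasty rating would blame the cultivar for variation that may belong to the inoculum. Galls can contain more than one race, and separate suspensions need not present the same challenge. Purifying by single spores is possible, but most of those inoculations can fail.

The contents of one washed host cell usually give a nearly pure isolate from this material, and about 90% of attempts take. If, as seems likely, a cell is dominated by one genotype, picking it does most of the purification, so take particular care to exclude outside spores.

1. Collect galls about five weeks after inoculation, with mature spores and no rot. Keep a piece for DNA, and find at least two PCR markers that show both alleles.
2. Chop the remainder into 4 mL of protoplast buffer containing 1% cellulase and 0.5% pectolyase. Shake at 40 rpm for 90 minutes in the dark at 22–23°C. This is one workable digest.
3. Under the microscope, select separate, undamaged cells filled with spores. Transfer each through clean water drops until you see no free spores.
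4. Put each cell in 100 µL of water with 40 small beads, and vortex at low speed for 12 minutes.
5. Dispense each suspension onto three six-day-old susceptible seedlings sharing a pot, making about ten pots.
6. Add ten pots with single spores and ten with bulk spores matched to the cell dose, which is roughly 1,000–9,000. If the bulk pots prove just as uniform, dilution may serve in future.
7. After five weeks, count infected pots and run the markers on every isolate, as mixtures occasionally survive cell or spore isolation. For confirmation, sequence purified spores to about 40× without filtering out mixed calls, and accept about 1% or less.

Re-isolate any mixtures. Repeat the tray assay with several verified isolates, and rate the cultivar separately against each.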